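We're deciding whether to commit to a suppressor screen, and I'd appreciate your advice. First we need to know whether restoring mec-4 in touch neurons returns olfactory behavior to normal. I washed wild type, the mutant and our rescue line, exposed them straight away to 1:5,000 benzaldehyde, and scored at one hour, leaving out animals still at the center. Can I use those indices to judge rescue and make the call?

Rerun the three lines with time to disperse before any odor is present, and base your decision on that. Washing causes mec-4 animals to clump for around 15 minutes. If your transgene relieves clumping, the rescue line gets an earlier start on the gradient, which could mimic or obscure a change in olfaction. Leaving out the center doesn't solve this, because late starters still enter your counts.

Put the washed animals on untreated plates, blot, and allow 15 minutes. Check that the clumps are gone, and use a longer wait for every line if one needs it. Next, spot 1 µL each of diluted benzaldehyde and solvent on opposite sides. Let 5 minutes pass before adding 1 µL of 1 M azide to each.

Keep everything at 20°C for an identical period of more than 2 hours. Count immobilized worms in matching areas, then divide the odor-minus-control difference by their sum. Rescue means movement toward wild type, which could be downward, as mec-4 can be better at finding dilute benzaldehyde. The timing bias is reasoned rather than measured, and running your original schedule alongside would test it.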